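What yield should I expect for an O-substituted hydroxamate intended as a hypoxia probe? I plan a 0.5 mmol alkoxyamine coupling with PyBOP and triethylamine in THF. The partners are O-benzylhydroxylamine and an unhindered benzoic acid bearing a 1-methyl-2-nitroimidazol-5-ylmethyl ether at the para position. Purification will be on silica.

Best answer: Borrowed yields hold only if your reagents survive as well as those in the precedent, and a nitroimidazole in an alkoxyamine coupling does recall an exception. O-(1-Methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine is unstable, for reasons unknown, so hydroxamates masked with that group are better made by alkylating the protected hydroxamic acid.

That difficulty requires the nitroimidazolylmethyl group to be on the hydroxylamine oxygen. Yours is on the acid partner, so the troublesome reagent never appears in your sequence. Your alkoxyamine is the ordinary benzyl compound, which typically couples in about 60–90% yield under these conditions. Take that as your estimate and run the coupling as planned.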